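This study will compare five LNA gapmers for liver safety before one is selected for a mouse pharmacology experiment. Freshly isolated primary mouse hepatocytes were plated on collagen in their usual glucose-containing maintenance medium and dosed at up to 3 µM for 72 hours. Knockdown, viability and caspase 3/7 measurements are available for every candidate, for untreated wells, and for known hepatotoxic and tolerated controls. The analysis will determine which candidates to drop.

Confirm first that the toxic and tolerated controls separate and that untreated cultures stayed healthy. Then divide background-subtracted signals by untreated values, and flag concentration-dependent viability loss or caspase activation using thresholds from the controls.

Glucose can conceal gapmer toxicity in hepatoma lines, whose glycolysis lets them survive mitochondrial injury, and those lines call for galactose medium. These cultures are fresh primary hepatocytes, which already depend on oxidative metabolism. The existing measurements will therefore be analyzed as usual, with no repeat in another sugar.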